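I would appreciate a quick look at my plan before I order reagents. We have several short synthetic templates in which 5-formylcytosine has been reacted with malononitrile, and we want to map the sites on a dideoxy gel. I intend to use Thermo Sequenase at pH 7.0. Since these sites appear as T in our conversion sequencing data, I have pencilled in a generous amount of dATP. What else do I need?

What stands out is generous dATP with this enzyme at pH 7.0. Conversion sequencing relies on A insertion, but here the polymerase pauses after adding A, cluttering every lane. G competes for the same position and permits cleaner extension.

1. Most importantly, cut dATP to 37.5 µM and raise dGTP to 150 µM. Include dCTP and dTTP at 75 µM apiece.
2. Combine 3 pmol primer, 4 pmol template and 2 U enzyme per 10 µL.
3. Set up individual tubes with ddATP (1.125 µM), ddGTP (4.5 µM), ddCTP (2.25 µM), ddTTP (3 µM), 3,7-dideaza-ddATP (112.5 µM) and no terminator. Order the analogue early, as it may need synthesising.
4. Extend for two hours at 60 °C.
5. Map sites from strong analogue bands above the no-terminator background, since the ordinary lanes may suggest C.

Experience with this recipe is limited to qualitative work on roughly 50-base templates, so compare stalled and complete products for each of yours. Keep your existing mix for conversion sequencing, where favouring G would weaken the signal.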